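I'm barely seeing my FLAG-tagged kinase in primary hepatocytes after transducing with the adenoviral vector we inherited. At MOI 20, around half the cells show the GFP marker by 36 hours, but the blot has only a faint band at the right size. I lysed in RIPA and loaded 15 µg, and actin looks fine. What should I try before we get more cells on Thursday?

My first bet is weak FLAG detection, since GFP shows reasonable delivery. Rerun 40 µg beside a known FLAG-positive lysate with fresh antibody, and probe for the kinase itself, ideally alongside untransduced cells. A weak positive control points to the blot.

If you kept the RIPA pellet, heat it in SDS sample buffer and run that too, as the kinase may be insoluble. Also check the inherited map and sequence the cassette, because separately driven GFP says little about kinase expression. Tandem CMV promoters, even one human and one simian, can recombine during virus growth, deleting the gene between them. If your kinase sits there, digest viral DNA beside the parental plasmid, and rebuild with EF1α replacing one CMV if the kinase fragment is depleted.

On Thursday, compare MOI 20, 50 and 100 at 48 hours, watching for toxicity, and lyse directly in SDS buffer. Give a duplicate well 10 µM MG132 for the last four hours. A much stronger band there suggests rapid turnover.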